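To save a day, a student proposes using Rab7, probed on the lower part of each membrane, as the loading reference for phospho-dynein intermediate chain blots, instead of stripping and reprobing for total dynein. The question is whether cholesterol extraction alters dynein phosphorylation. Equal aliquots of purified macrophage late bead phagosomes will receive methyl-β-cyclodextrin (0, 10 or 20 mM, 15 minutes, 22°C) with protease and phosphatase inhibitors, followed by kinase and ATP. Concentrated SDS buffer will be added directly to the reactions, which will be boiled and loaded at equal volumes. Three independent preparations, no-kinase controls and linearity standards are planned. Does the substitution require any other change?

A dynein molecule enters the tube attached to a phagosome, alongside Rab7, in a proportion set by that preparation. Equal aliquots therefore begin with the same ratio of the two proteins. During fifteen minutes in cyclodextrin, cholesterol leaves the membrane, and dynein may disperse or detach. Rab7, held by its lipid anchors, might be released to a different extent.

Would that make Rab7 a misleading reference? It would if the phagosomes were pelleted or washed, because the two proteins could then be lost unequally with the supernatant. But nothing is removed here. Kinase and ATP go into the same tube, followed by concentrated SDS buffer, so a released molecule reaches the gel just as a bound one does. The ratio of total dynein to Rab7 should remain constant across doses.

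Could either protein disappear in the meantime? There is no synthesis or cellular turnover in this mixture, and protease inhibitors cover the short incubation. Boiling in SDS strips protein from the beads, so their settling before loading should not matter. Cyclodextrin can bind SDS, but ordinary sample buffer, at about 70 mM SDS, leaves an excess over even the highest dose.

On the gel, Rab7 runs near 23 kDa and the intermediate chain near 74 kDa, which leaves ample room to cut between them. Any phosphorylation of Rab7 by the added kinase should have little effect on a general Rab7 antibody. The two proteins may transfer with different efficiencies, but a consistent difference cancels between lanes, and the planned linearity standards will reveal saturation of either signal.

What would reprobing for total dynein add? It would measure an amount already fixed by aliquoting, while introducing uneven losses from stripping. Preparations may differ in their dynein-to-Rab7 ratio, but each has its own 0 mM sample for comparison, and the no-kinase controls show the starting phosphorylation.

The substitution requires no other change. Because the whole reaction is solubilized, Rab7 is a sound loading reference for this experiment, and the student can use it and save the day of work.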